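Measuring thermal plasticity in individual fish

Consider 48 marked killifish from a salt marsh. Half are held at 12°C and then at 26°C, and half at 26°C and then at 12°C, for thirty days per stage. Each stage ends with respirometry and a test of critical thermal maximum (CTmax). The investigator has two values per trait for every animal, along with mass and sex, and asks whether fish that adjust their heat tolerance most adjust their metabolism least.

A measurement made in the cold can still reflect warmth experienced a month earlier. Expect previous warm acclimation and testing to leave CTmax roughly a degree high and metabolism low, with little sign of a corresponding effect of cold on warm measurements. Warm-first fish thus appear less plastic in CTmax and more plastic in metabolism, which can mimic the very trade-off being sought. Equal numbers in each order merely halve the average bias.

Prevention is preferable. Take all fish through the cold stage first, followed by about four warm weeks, with constant-temperature controls to track time and retesting. Where both orders are required, extend the warm-to-cold stage to six to eight weeks. Do respirometry before CTmax.

For data already collected in both orders, proceed as follows.

1. Fit `trait ~ temperature * order + log(mass) + sex + (1 | fish)`, using log metabolic rate and including replicated tanks. Do not add period, which is interchangeable with the interaction. Individual slopes require replicate measurements.
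2. Estimate the difference between orders at each temperature, with confidence intervals. A difference only at 12°C points to warm carryover, and the mean temperature effect should then come from the first stage.
3. Express plasticity as warm minus cold CTmax and as log2(warm/cold) mass-corrected metabolism. Correlate the two within each order, and check that the groups agree.
4. Model the variances separately if they differ between temperatures. When cold values vary more, they dominate plasticity. Even independent readings give R² = Var(cold)/[Var(cold) + Var(warm)] between the change and the cold value, so that relationship alone establishes no trade-off.

Support for this advice is limited to one species, time effects have not been excluded, and the schedules are unvalidated. Confirm a plateau by sampling fresh spare fish with matching histories. To separate slow acclimation from hardening caused by the test itself, let some warm-first fish skip their warm trial.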